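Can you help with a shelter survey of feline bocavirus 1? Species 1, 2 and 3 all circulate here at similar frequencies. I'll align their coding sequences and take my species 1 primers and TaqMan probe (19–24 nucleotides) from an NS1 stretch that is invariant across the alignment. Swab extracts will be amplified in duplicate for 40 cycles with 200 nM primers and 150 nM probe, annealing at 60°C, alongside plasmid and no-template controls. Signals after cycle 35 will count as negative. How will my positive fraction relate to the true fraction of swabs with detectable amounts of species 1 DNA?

A TaqMan assay distinguishes species only through sequence differences under its primers or probe. Here the alignment contains species 1, 2 and 3, and the chosen stretch is invariant across it. All three oligonucleotides will therefore match all three viruses perfectly, and each should amplify and generate fluorescence with about the same efficiency.

The cycling conditions cannot restore specificity. Annealing at 60°C has no mismatches to discriminate against. Cycle 35 typically corresponds to roughly ten to a few tens of copies per reaction, so a swab contributing 10,000 copies of species 2 would cross threshold at roughly cycle 25, just as species 1 would. The plasmid and no-template controls would behave normally and reveal nothing about this.

The size of the error follows from the similar frequencies. If each species were detectable in 10% of swabs and occurred independently, the positive fraction would be one minus 0.9 cubed, or about 27%, against a true 10%. At 20% each, it would be about 49%. The excess would be negligible only if species 2 and 3 almost never appeared without species 1, which is unlikely even with frequent coinfection in a shelter.

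The positive fraction will thus measure swabs containing any of the three species, and will probably overstate species 1 by roughly two- to threefold, approaching threefold when prevalence and coinfection are low. The remedy is to choose a region conserved within species 1 but divergent in species 2 and 3, placing mismatches at the primers' 3′ ends and several under the probe, then to confirm that high-copy species 2 and 3 templates stay negative. The existing design could serve as a screen for all three, provided that positives are then typed with a species-specific assay.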